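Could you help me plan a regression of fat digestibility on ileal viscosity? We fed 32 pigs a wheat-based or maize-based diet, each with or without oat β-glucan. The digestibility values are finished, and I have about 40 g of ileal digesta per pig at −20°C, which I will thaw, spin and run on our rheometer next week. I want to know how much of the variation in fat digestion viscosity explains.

Secure your predictor first. Freezing and thawing can hide nearly all the thickening from β-glucan, probably by aggregating it, so your regression could be flat even if viscosity mattered in the pig.

1. Thaw and mix the digesta, centrifuge at 12,000 × g for 10 minutes, and divide each supernatant.
2. Hold one half in a sealed tube at 80°C for 10 minutes, then mix and cool it. Include every control, since heat alone can roughly double their viscosity.
3. Read both halves under identical conditions, such as 20°C and 129 s⁻¹, with a cone that accommodates a hundredfold rise or more.
4. Within each basal diet, subtract heated control viscosity from heated β-glucan viscosity to establish the diet effect.
5. Regress digestibility on log heated viscosity, including basal diet as a factor, and report the unheated readings alongside.

Describe the slope as an association with recoverable thickening capacity. How well heated values match those in the gut is unestablished, so if more pigs become available, compare a few fresh readings with readings after freezing and heating.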